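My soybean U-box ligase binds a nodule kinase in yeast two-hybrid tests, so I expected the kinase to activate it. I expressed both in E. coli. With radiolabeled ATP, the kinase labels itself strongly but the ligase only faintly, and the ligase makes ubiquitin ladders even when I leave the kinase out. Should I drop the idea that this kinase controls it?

Keep the idea until you have checked whether the ligase left the bacteria already phosphorylated. Occupied sites could sustain activity while accepting no radiolabel, although nobody knows how common this is.

Dephosphorylate some ligase with lambda phosphatase, purify the phosphatase away, and give part of it your kinase and ATP. Run equal amounts beside as-purified and mock-treated ligase on a tag-normalized phospho-Ser/Thr blot and in the ladder assay. If phosphate and ladders fade together and return with kinase, phosphorylation probably promotes activity. Ladders that persist after confirmed phosphate removal show it is dispensable here.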